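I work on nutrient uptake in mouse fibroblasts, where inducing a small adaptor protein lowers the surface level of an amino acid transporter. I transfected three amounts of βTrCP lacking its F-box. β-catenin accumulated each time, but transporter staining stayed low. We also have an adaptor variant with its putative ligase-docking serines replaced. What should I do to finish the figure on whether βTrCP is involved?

Your figure needs cells lacking both βTrCP paralogs. Limited evidence from human cells shows that this construct can leave a dependent target unrescued across doses, so β-catenin cannot vouch for your transporter. Make the double knockout and two single-paralog add-backs, because the paralogs are not always interchangeable: HIV-1 Vpu degrades CD4 mainly through βTrCP2. Test both adaptor versions in these and the parental cells. If βTrCP is needed, the wild type's advantage should disappear in the knockout and return with the relevant paralog. A leftover advantage could mean that those serines also bind something else.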